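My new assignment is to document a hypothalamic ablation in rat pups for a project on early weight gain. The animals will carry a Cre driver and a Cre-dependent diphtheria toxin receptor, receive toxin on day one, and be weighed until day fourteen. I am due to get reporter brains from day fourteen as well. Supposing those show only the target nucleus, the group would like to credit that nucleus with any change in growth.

I must get reporter brains from day one, when the toxin goes in. In newborn mice, one thalamic driver faintly labels cortical layer 6, and ablation removes about half its marker-positive neurons even though the label disappears within a week. That is reason to check our rats. I will count every population labeled on day one or fourteen, however dimly, and calculate 100 × ablated count / control count, using toxin-treated Cre-negative littermates. I will hold off crediting the nucleus with a growth effect until I know what else is missing.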